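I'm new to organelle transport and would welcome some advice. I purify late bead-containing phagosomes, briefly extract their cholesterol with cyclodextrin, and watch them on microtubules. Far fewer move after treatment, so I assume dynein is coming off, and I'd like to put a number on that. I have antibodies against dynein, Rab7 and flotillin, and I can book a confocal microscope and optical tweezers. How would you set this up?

Load your blots by phagosome number, because the answer depends most on that choice. Make a bead standard curve at 600 nm, use optical density to match your samples, and quantify each protein separately within the linear range. Try buffer alongside 10–30 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and use filipin to see that cholesterol has gone.

You may well find no dynein missing. Expect to lose about half of your Rab7 and flotillin while the motor stays attached. Using either as a reference would tell you that dynein had doubled, just as your movies tempt you to think it has left. Experience elsewhere is mixed, so let your own matched lanes decide, and repeat them if you change the motor, organelle or incubation time, or move to intact cells.

Next, look at where the dynein sits. Stain phagosomes about 2 µm wide, hide the sample labels, and draw a confocal intensity profile around at least 20 from each condition. The profile's mean gives you an independent check on amount. Its standard deviation tells you how patchy the motor is. If only the latter drops, the clusters have probably dispersed, though diffraction will hide the fine detail.

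Then ask how well the motors work together. Record the share of phagosomes that move and their speeds. With the tweezers, measure how long they stay above half-maximal load, comparing events of similar stall force. Weakened teams give fewer runs and let go sooner, yet travel at ordinary speed. Expose motor-coated beads to cyclodextrin too, in case it inhibits dynein directly.

Finally, distinguish scattered motors from missing Rab7, since your treatment produces both. Disperse the clusters with purified lipophosphoglycan and confirm that cholesterol, Rab7 and dynein are all still present. If movement declines there as well, you have evidence that dispersal is enough to impair transport.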